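A repeated DNA sequence shows as a compact fluorescent spot in normal liverwort nuclei. In a mutant with a defective nuclear lamina, the same probe can show nothing until the formaldehyde fixation is reduced. The sequence is present throughout, but crosslinks possibly prevent its strands from opening or the probe from entering.

An anatomist mapping the reporter GFP in fixed brain faces a related difficulty. Expression can seem largely neuronal until heating brings out staining in astrocytes, whose antibody sites were probably masked. In each case, what may be uneven access to a target passes for a difference in its presence.

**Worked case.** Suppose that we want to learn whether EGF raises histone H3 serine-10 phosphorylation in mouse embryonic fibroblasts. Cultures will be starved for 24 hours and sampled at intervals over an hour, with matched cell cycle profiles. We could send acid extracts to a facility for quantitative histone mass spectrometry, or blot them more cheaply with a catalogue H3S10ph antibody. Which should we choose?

The blot counts a molecule only if one small patch is available for binding, so anything encroaching on that patch lowers the count. What fixative probably does to the DNA and GFP, the cell can do to its own histone: dimethylating lysine 9 shuts many antibodies out of phosphorylated serine 10. In starved human fibroblasts, the detectable EGF increase can lie wholly in this doubly modified form. If mouse cells are similar, the blot could falsely report no response. That is only a suspicion, especially as laboratories have obtained differing results, and measuring both forms will settle it.

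Choose mass spectrometry, asking for each combination of lysine-9 and serine-10 modifications separately. Gentler preparation or heating would not rescue the blot, because the obstruction belongs to the protein. For later blots, obtain an H3K9me2S10ph antibody and spot 0.5 and 1 µg of unmodified, singly modified and doubly modified peptides to confirm that it binds only its target. Use it alongside conventional H3S10ph, normalize both to total H3, and give each its own time course.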